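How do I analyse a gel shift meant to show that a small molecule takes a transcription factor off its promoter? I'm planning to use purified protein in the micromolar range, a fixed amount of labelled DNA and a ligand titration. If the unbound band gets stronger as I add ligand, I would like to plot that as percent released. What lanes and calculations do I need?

The unbound band can gain DNA from insoluble material as well as from soluble complex. His-tagged Csa3 from Saccharolobus solfataricus, for instance, precipitates with DNA at micromolar concentrations. Its ligand increases free probe, probably by preventing precipitation, while the complex persists. How widely this applies is not established, but the controls are cheap.

1. Run the promoter and unrelated DNA of similar length, with and without ligand, at equal probe input. Include DNA-only lanes.

2. Image the entire gel, including wells. Divide free, complex, well and smear signals by the DNA-only total. One minus their sum is the missing fraction. This is the step that matters most, because normalizing each lane to itself conceals lost probe.

3. If binding is specific, wells are clear, signal is conserved and lost complex accounts for the gain, go ahead with your plot.

4. If the complex holds while well or missing signal falls, or unrelated DNA responds similarly, test solubility. Incubate 50 μM protein and 10 μM DNA, with and without 500 μM ligand, for 30 minutes at 20 °C without detergent, and look for precipitate. Clearing supports solubilization in your more dilute gel reactions without proving it. A mutant that cannot bind ligand won't settle this, since both explanations can require binding.

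5. Wherever precipitate forms, spin for 5 minutes at 6000 rpm. Compare protein and DNA levels before and after so that you know the true concentrations. If much is lost, first try less protein or adjusted salt or detergent, and recheck.

6. Measure affinity in the cleared solution, for example by microscale thermophoresis. Titrate both DNAs with no ligand, excess ligand and a nonbinding analogue, then divide Kd with ligand by Kd without.

If the promoter's ratio exceeds one by more than replicate error and the analogue's effect, report weakened binding. If it doesn't, report any solubility change as a finding of its own and drop the "percent released" label.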